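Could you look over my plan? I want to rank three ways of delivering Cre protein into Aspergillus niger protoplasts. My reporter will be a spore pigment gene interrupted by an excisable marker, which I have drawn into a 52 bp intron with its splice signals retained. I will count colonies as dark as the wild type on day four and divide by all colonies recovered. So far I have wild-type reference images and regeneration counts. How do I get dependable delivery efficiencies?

Redesign the reporter first, because your count assumes that excision restores full colour. Cre leaves a 34 bp loxP, and an intron that small may tolerate it poorly even with every splice signal retained. Successful colonies could darken late or stay pale, making you underestimate delivery.

Have the arms meet roughly 7 bp upstream of a confidently assigned start codon, with no deletion. The cassette can still shut off pigment there, while the leftover site may barely matter. Use direct repeats, minimal linker and an orientation that introduces no start codon.

Next, purify a correctly targeted strain and confirm its pigment loss. Obtain several excisants and verify them with a primer on each flank and one in the marker. Look for wild-type size plus scar, with no cassette band.

Published experience is sparse and mixed, so calibrate in your strain. Grow those excisants beside wild type and the unexcised reporter from equal inocula, recording colour onset and depth. Choose a day and cutoff that separate excisants from the reporter. Then compare your three deliveries, including a sample without Cre, and genotype some dark and pale colonies.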